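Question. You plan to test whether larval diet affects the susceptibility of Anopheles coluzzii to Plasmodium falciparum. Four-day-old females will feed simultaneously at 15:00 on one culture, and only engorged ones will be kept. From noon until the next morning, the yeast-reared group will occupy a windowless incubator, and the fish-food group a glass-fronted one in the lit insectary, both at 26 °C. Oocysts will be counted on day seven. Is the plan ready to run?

Model answer. The groups differ in their surroundings as well as in their treatment. Whenever a background condition follows the group labels, any effect it has is credited to the treatment, and matching one route by which it could act leaves other routes open.

Here that condition is light. Keeping engorged females deals with willingness to feed, but the yeast-reared group also spends the hours around its meal in darkness. That should push its counts upwards, so yeast could appear to increase susceptibility while doing nothing.

The plan is therefore not ready. In this mosquito, darkness around an afternoon feed raises both oocyst prevalence and intensity, even with the same feeding hour and similar meal sizes. The reason is unknown. Give both diets identical lighting: three hours of darkness beforehand, foil over the cups during feeding, and about 18 hours in opaque containers before returning to the 12:12 cycle. Put cups from both diets in each incubator, and check temperature and humidity inside the containers.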